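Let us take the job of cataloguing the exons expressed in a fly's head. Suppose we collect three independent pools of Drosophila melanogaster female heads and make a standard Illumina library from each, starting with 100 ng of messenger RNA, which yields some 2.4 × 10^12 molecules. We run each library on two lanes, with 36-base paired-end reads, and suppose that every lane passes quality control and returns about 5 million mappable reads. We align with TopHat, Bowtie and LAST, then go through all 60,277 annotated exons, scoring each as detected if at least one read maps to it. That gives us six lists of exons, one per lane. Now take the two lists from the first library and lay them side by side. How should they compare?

Your two lanes share a library, so biology and preparation cannot separate them, but each is a separate random draw. Five million reads from 2.4 × 10^12 molecules is about two per million. Whether that matters depends on each exon's expected read count.

The average is roughly 80 reads per exon, which sounds comfortable. However, expression spans orders of magnitude, and abundant head transcripts take much of the total, leaving many short or weakly expressed exons with only a few expected reads. An exon expecting one read is detected 63% of the time and appears in exactly one of two lanes about 47% of the time. At three expected reads, disagreement is about 9%, and at ten it is negligible. If, as a rough illustration, 10,000 exons expect between 0.2 and three reads, some 3,500 would disagree.

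You should therefore expect lists of similar length, with the same well-expressed core, but probably a few thousand exons present in only one, running in both directions and concentrated at low coverage. That happens with flawless lanes. Merge the lanes for each library, look for support across the three pools, and treat exons with zero or a few reads as unresolved at this depth.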